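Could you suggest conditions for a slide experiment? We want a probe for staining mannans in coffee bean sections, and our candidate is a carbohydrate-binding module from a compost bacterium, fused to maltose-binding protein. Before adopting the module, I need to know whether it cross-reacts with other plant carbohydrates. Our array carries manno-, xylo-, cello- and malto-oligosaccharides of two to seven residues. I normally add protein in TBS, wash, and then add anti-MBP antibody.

A quick screen could make you reject a good module for cross-reacting with starch, when the MBP tag is responsible. Adding 10 mM maltose can make that error more convincing, because most tag signals disappear while maltotriose and longer chains may stay bright. Those ligands hold MBP more tightly than maltose does, probably helped by dense printing. Free maltotriose is about six times the stronger competitor.

1. Give the fusion 15 minutes in TBS, pH 7.4, with 0.1% BSA, any required metal ions and **10 mM maltotriose**, then load the mixture.
2. Keep 10 mM maltotriose in the antibody solution, and confirm that the antibody recognizes ligand-bound MBP.
3. Put **1 mM maltotriose in all washes**, using two with 0.01% Tween-20 and one without.
4. Run equimolar MBP with and without competitor. Its maltodextrin signals should appear only without it.

That control matters because the recipe is untested in TBS with sequential detection. Maltotriose could also hide real starch binding by the module, so test a differently tagged version before claiming that it ignores starch.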